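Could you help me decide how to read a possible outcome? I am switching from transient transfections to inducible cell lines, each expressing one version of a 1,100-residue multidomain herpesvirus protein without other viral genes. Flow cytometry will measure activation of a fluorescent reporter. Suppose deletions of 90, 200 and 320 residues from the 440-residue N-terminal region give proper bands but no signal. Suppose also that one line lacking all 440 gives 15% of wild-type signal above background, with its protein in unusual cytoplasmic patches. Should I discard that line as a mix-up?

Keep it. A longer terminal deletion can retain partial function where shorter ones abolish it, and mislocalized protein can still work. Your three negatives cannot outvote that line, because they may share one defect. Reading them by cytometry does not change this.

Such recovery is known from only one herpesvirus construct, and yours could be a peculiarity of one clone, so verify it.

1. Confirm the insert and derive a second, independent line lacking all 440 residues.
2. Induce both beside wild type, an empty-vector line and the 320-residue deletion. Use identical gates and repeat on separate days.
3. Blot the same cultures to confirm size and accumulation.
4. From median fluorescence, calculate 100 × (construct − empty vector) ÷ (wild type − empty vector).

The shorter cuts might disturb folding or expose an inhibitory domain, but these measurements would establish neither explanation.

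If the clones disagree, leave the requirement open and test another. If both reproducibly exceed empty vector, report the region as dispensable for reporter activation, giving the percentage and noting the altered localization.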